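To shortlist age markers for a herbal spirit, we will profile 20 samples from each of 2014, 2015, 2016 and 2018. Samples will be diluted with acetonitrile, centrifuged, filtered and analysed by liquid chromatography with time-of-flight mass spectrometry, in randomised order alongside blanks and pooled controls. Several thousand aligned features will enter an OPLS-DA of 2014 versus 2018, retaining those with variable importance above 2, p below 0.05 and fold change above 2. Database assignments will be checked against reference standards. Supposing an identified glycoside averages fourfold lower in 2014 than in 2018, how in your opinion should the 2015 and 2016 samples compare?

The glycoside was selected from several thousand semi-quantitative features using only the two extreme years. OPLS-DA can separate groups on noise, and an unadjusted threshold of 0.05 would pass about fifty of every thousand unchanged features, so it is reasonable to ask whether this difference arose from selection or peak processing.

For chance to produce a fourfold gap between means of 20 samples, the feature would have to be extremely erratic or barely detectable. Even with 50% variation between bottles, the gap would be roughly nine standard errors on a log scale, far beyond what searching a few thousand features would throw up. An integration or alignment error would have to follow production year, despite common preparation and randomised injection. Blanks expose background peaks, pooled controls expose unstable ones, and the reference standard establishes that the signal belongs to a real compound. Fourfold differential ion suppression is also unlikely between diluted samples of the same product. Selection may inflate the ratio slightly, but the difference should be treated as real.

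The direction makes chemical sense, since glycosides can hydrolyse slowly in mildly acidic aqueous ethanol. With a consistent recipe and similar storage, older bottles should contain less. As a rough guide, first-order loss of three quarters over four years implies a half-life of two years. Setting 2018 at 100% would then put 2016 near 50%, 2015 near 35% and 2014 at 25%.

I would therefore expect both middle years to fall between the extremes, with 2015 closer to 2014 and 2016 higher. Batch variation may shift the exact spacing, and individual bottles from adjacent years may overlap. Because those 40 samples played no part in selection, finding that order would give independent support for shortlisting the glycoside as an age marker.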